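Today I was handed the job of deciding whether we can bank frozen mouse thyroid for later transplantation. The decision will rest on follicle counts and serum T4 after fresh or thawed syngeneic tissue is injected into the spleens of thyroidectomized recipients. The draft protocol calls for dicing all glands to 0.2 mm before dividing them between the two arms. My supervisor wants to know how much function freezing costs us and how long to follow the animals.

I cannot measure the cost of freezing unless the fresh grafts survive. At 0.2 mm, both arms could be empty within a month. Dicing that finely is meant to prevent hypoxic centers, yet the spleen reconnects grafts in roughly two days, and all those cuts probably wreck too many follicles and capillaries.

I will rewrite the draft around 0.7 mm pieces. A week after moving the spleen under the skin on its vessels, I will give each mouse 1.5 mg in 75–100 µL of 0.75% hyaluronic acid through a 20G needle. The pieces are soft enough to pass its 0.6 mm opening. Should bleeding occur, both arms will change to 0.5 mm and 23G. Labs do not all see the same size effect, so I will confirm that fresh tissue takes before committing any frozen stock.

Then I will compare T4 and follicle counts, sampled every 50–75 µm, in groups collected at four and sixteen weeks. Thawed tissue can start slowly and catch up, so the banking decision should await the later point.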